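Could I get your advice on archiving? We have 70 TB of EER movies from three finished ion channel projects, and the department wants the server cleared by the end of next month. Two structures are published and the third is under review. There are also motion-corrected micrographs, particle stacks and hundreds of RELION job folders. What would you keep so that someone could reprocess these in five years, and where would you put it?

I'd deposit the raw movies in EMPIAR, which is free, and keep a second copy on institutional tape. Hold the third entry until publication, and start now, since 70 TB takes about eight days even at a sustained 100 MB/s.

For each project, keep:

- The original EER files, gain references and defect files.
- A README giving pixel size, voltage, Cs, dose, EER grouping, gain orientation and software versions.
- Final particle STAR files and polished stacks, half-maps, masks and models.
- RELION's pipeline file, job settings and logs.

Delete corrected micrographs and intermediate stacks only after verifying checksums and reprocessing a few restored movies. Keep the project under review intact on other storage until acceptance, as reviewers may request more classification.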